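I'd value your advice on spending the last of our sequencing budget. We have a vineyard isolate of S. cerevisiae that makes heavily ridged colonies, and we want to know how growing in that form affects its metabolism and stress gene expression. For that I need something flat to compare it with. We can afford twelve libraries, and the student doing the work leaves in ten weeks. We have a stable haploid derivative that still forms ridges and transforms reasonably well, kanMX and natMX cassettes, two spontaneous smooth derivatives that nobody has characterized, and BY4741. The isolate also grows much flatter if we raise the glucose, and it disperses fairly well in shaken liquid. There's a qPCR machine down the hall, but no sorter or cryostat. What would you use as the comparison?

I'd delete the cell wall gene CIS3 in your ridged haploid and compare it with that same haploid. This can flatten colonies while largely preserving FLO11 expression, though you'll need to confirm both in your isolate, by plating and qPCR. Deleting FLO11 can alter many genes, including its own regulators, so it may overstate the effect of ridges. High glucose changes metabolism and stress expression itself, BY4741 differs throughout its genome, and the spontaneous derivatives could carry regulatory mutations or aneuploidy.

Sequence the parent and cis3 knockout as colonies and in shaken liquid, with three biological replicates each. Liquid shows what the deletion does without colony structure, so the genotype by growth condition interaction is your best estimate of the effect of ridges, which may be small, although whole colonies average over their layers.

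Order primers now for CIS3, and for FLO11 as a backup to build in parallel, using your isolate's sequence. Replace each coding region with kanMX in separate strains, selecting on 200 µg/mL G418 after three to four hours of recovery. Confirm both junctions and loss of the gene, check growth on glycerol to exclude petites, and use three independent transformants as your replicates. Match the medium, colony spacing and age, and harvest liquid cultures at equal density.

Aim for verified strains by week three and RNA submitted by week five, keeping qPCR for confirmation in fresh colonies. If only the flo11 knockout is flat, use it, but report the results as effects of losing FLO11, since even the liquid control can't exclude feedback specific to colonies. If you have no flat knockout by week four, sequence four colony replicates each of both spontaneous derivatives and their parent, and treat the shared changes as provisional.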